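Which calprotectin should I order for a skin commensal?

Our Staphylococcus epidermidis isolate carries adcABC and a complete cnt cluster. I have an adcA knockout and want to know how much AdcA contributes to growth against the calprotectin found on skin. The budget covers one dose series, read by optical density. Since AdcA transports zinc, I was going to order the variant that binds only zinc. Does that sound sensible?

Buy wild-type protein. The variant leaves manganese and iron available, which appears to hamper zinc uptake through the Cnt metallophore and push cells onto AdcA. Your knockout could therefore lag with the variant yet grow normally against native calprotectin.

Hold background metals constant and span doses from harmless to strongly inhibitory. For each strain, calculate R as blank-corrected density with protein divided by that without, then report 1 − R(knockout)/R(parent) per dose. The evidence is limited and comes from S. aureus, so compare both proteins in your isolate when funds allow.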